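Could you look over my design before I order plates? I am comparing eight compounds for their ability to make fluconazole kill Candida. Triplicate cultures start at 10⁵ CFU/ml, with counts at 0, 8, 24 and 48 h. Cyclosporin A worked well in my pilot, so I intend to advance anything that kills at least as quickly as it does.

What stands out is the cyclosporin standard in a run that ends at 48 h. Calcineurin inhibitors can kill impressively with fluconazole at first, yet allow proliferation by day three. Matching their speed leaves open whether your compound's effect lasts.

Add a 72 h sample for every culture, however empty it seems, and base the decision on that. Wash the cells and plate 100 µl undiluted on drug-free agar, along with enough dilutions to count a recovered population.

Order the compounds by net kill, which is log₁₀(CFU at 0 h/CFU at 72 h), and look for at least three logs. Any below your 10 CFU/ml limit share first place. Report the 24 h drop separately, together with any late rise that exceeds the variation among triplicates.

Alongside untreated and single-drug controls, consider fluconazole plus brefeldin A as your standard for sustained killing. The contrast between these two standards has not been widely tested, and running both will show whether it holds for your strain and medium.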